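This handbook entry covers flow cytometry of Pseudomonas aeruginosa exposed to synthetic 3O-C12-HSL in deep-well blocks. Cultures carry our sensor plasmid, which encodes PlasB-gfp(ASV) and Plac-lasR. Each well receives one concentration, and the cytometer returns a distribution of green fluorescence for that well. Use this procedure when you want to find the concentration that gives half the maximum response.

These distributions arise as signal-bound LasR drives GFP accumulation. Results differ between labs, so verify each step locally.

1. Choose ΔlasI with chromosomal lasR, because Plac-lasR alone can leave cells unresponsive. Accept a lasR deletion only after demonstrating induction over solvent.
2. Sample initially uninduced cultures through six hours or more. GFP(ASV) can have a roughly six-hour half-life, so it plateaus late and clears later.
3. Space doses logarithmically from 1 nM to at least 10 µM, since 1 µM may not saturate. Confirm a plateau, then fill in around the midpoint.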